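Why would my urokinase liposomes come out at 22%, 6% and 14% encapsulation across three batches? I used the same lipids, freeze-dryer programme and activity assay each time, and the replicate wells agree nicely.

My best bet is variation in the hands-on steps before or after drying, especially hydration and reconstitution. Agreeing wells only show that the plate step is precise, so the separation of free drug is also a suspect. I would consider these in order:

- Hydration and reconstitution may differ. Trapping depends on lipid concentration and vesicle size, and liposomes reseal as they rewet. Fix the volumes, mixing, sizing and temperature, hydrating above the lipid transition where the enzyme tolerates it. Rewet the cake with a small, fixed volume and wait 30 minutes before diluting isotonically.
- Separation may lose liposomes or their contents. Soft pellets are easily aspirated, and hypotonic washes cause leakage. Standardise the spin, match the wash osmolality to the interior and keep every fraction.
- The same programme may give different drying. Fill depth, shelf position and load all matter, so hold them constant, along with the sugar to lipid ratio. Look for shrunken or sticky cakes, and stopper promptly.
- Urokinase may be losing activity. If you divide by the amount added, inactivation or adsorption looks like poor loading. Use fresh aliquots and low-binding tubes, and divide by measured total activity.

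The quickest check is to reconstitute one vial and take three aliquots through separate separations. Assay the unseparated suspension, free fraction and liposomes, with 0.5% Triton X-100 in all samples and standards. The fractions should add up to roughly 90–110% of the total.

If the aliquots disagree or activity goes missing, fix the separation. If they agree, reconstitute two or three vials from each batch side by side. Convergence points to your earlier reconstitution, scatter within a batch to drying or sealing, and persistent batch differences to preparation or the dryer run. Low total activity points to enzyme loss.

Next time, measure encapsulation before drying too, and report activity per milligram of recovered phospholipid. If drying is responsible, try about 4 g of trehalose per gram of lipid, present inside and outside the vesicles.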